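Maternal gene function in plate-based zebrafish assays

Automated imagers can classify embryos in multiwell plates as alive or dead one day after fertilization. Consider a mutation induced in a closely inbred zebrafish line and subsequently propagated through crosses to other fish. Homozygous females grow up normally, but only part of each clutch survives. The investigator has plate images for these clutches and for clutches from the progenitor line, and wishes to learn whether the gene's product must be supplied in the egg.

Use both progenitor females and heterozygous sisters as controls, and compare timed developmental stages with and without any background arrests. An inbred progenitor may lay many eggs that never cleave. Its survival can then match that of a mutant whose embryos fail later. Sisters carry the opposite risk, because masking of recessive background defects can make the mutation seem too severe.

Begin by crossing all three classes of female to one wild-type line. Where two independent alleles exist, mothers carrying both reduce the influence of unrelated lesions. Record survival for 300 to 400 eggs per class, spread over several mothers. Examine the controls before the mutant, since substantial disagreement makes survival insufficient evidence of a partial effect.

Next, collect eggs within a few minutes of spawning and fix samples at two cleavage ages, totaling at least 150 eggs per class. Retain uncleaved eggs, which routine sorting would discard. Stain with DAPI and score early cycles as approximately 1 + log2(nuclei).

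Model cycle by ordinal logistic regression on maternal genotype and age, allowing for clutch. Rank the three pairwise P values from lowest to highest and compare them with 0.0167, 0.025 and 0.05, going no further once one misses.

Now identify the stage at which progenitor embryos accumulate relative to those of the sisters. Omit embryos stalled there from all classes and repeat the fit. Publish both fits with the omitted proportions. Agreement between the controls, together with a mutant that departs from each, supports a maternal effect. A mutant that follows the progenitor can still be explained by background.

Only further genetics, such as outcrossing or transgenic rescue, can separate defects that act at one stage. Nor can progenitor mortality be deducted as a constant, because crossing changes the background. The approach has a narrow evidential base in Drosophila, and each fish facility should measure both controls for itself.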